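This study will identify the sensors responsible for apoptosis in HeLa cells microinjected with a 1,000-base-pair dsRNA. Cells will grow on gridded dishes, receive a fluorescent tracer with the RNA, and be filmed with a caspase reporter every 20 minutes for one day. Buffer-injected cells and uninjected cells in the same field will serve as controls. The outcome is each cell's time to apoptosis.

The primary analysis will compare survival curves across wild-type, PKR-deficient, TRIF-deficient and doubly deficient cells between hours 3 and 24. A further contrast will test acidification blockade, using six hours of 20 µM chloroquine before injection.

Both analyses will proceed even if bystanders remain unaffected, since injected cells may signal from their own endosomes. TRIF's effect will be estimated with and without PKR, because it kills little until PKR depletes the caspase 8 inhibitor cFLIP. Testing it in isolation would understate its role. Delayed death will count as partial protection.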